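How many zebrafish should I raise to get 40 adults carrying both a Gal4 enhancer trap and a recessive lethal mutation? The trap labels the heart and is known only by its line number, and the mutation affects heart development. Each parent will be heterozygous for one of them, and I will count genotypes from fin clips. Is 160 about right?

That assumes the quarter carrying both survive, but a trap chromosome can itself behave as a mutant. In Drosophila, 109-30-Gal4 sits in *sickie* and fails to complement the lethal sick^NP0608, so few or no adults with both are expected, although that failure is only briefly reported. This doesn't tell us how your fish will behave, so check them. Identify the trap's host gene and see whether your mutation affects it. Then raise and genotype a small cross. Scale up normally if about a quarter carry both, use the observed fraction if they are scarce but healthy, and redesign if none survive.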